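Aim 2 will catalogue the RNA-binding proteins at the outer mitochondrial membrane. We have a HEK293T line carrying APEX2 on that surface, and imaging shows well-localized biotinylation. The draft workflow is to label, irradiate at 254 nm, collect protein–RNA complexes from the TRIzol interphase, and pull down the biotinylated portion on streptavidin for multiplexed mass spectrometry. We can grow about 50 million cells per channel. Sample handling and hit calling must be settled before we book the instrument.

Crosslinking. We will replace UV with 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. UV attaches only a small fraction of bound protein to RNA, and streptavidin will retain only a fraction of that. Mild fixation supplies much more protein to the second enrichment while still excluding abundant non-binders. Biotinylation will come first, because prior fixation degrades spatial specificity.

Enrichment. After three TRIzol–chloroform separations, we will precipitate and resuspend the interphase, digest with RNase A/T1, and separate again. Protein from the organic phase will go to streptavidin.

Pilot. Support for this choice rests on a few markers, so we will blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. We require RNase-dependent recovery of hnRNP C and SRSF1, with histone H3 and actin excluded.

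Hit calling. We will remove glycoproteins and set cutoffs that maximize true-positive minus false-positive rate on reference lists. Because formaldehyde can capture indirect partners, priority hits will be confirmed with UV.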